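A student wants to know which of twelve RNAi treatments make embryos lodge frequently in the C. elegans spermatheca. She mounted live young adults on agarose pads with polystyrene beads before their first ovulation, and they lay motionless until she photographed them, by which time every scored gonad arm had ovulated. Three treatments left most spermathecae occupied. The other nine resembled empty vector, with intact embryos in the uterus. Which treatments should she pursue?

Ranking by occupancy is the usual approach, and it can miss defects in worms that crawl until killed, possibly because body movement helps expel embryos. Such negatives need filming under immobilization.

An occupied spermatheca records an entry without an exit. Exit depends on the organ's own squeeze plus any help from crawling. These worms ovulated while motionless, so that help was zero, and frequent, lasting trapping must raise the count.

She can therefore divide occupied spermathecae by those scored, compare with identically mounted controls, and pursue the three elevated treatments.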